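A microscopist mapping heights with a hovering pipette would assume that a taller step means a thicker layer. But the hovering gap depends on surface charge. Strongly charged supports look too low, so weakly charged films on them look too thick.

Psychologists similarly count choices of the poorer option as exploration. After rewards switch, however, that option is usually the old favourite, so people with stronger habits seem more adventurous. Both measures have a second input.

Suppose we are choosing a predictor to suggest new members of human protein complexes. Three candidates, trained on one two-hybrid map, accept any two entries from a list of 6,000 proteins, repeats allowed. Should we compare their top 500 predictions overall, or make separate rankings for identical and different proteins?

The overall score pools easy and hard cases, so any contestant preferring easy ones gains without extra skill. Here that preference is the counterpart of charge or habit. In such maps, proteins bind themselves tens of times more often than they bind a random other protein. A model favouring self-pairs could win while suggesting almost no new members, and fresh assays would agree, because those homodimers are real.

Make separate rankings. Count the self-pairs in each top 500, then remove self-pairs and training pairs from the candidates, and self-interactions from the held-out positives. Take a new top 500 and choose on its precision, reporting self-interaction prediction separately.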